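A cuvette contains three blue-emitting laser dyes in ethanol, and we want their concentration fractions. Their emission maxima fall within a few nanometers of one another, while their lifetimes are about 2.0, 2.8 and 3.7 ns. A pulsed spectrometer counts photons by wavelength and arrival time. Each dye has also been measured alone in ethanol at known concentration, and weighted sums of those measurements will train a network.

Per unit concentration, dye k gives P_k = S_k(λ)exp(−t/τ_k), with brightness spectrum S_k and lifetime τ_k. Mixing gives M = Σ f_k P_k, whose peak heights are A(λ) = Σ f_k S_k(λ).

Suppose a real sample carries a slight spectral distortion g(λ). Overall scaling leaves g present, and the network can mistake it for composition. Dividing each channel by its own peak cancels it: gM/(gA) = M/A.

Therefore mix first, drop a fixed set of dim channels where division magnifies noise, and always input M/A. Practical evidence is sparse, and synthetic sums lack g, so test real known mixtures.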